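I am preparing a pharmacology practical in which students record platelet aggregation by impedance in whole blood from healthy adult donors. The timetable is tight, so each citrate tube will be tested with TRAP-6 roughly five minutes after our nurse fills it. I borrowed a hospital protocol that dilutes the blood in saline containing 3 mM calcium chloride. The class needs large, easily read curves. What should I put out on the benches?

In citrated blood, the diluent that gives the bigger curve depends on the sample's age. Calcium boosts rested samples, but in five-minute-old blood its TRAP curve falls short of the rested size by nearly a third. Plain saline needs no wait and seems to come out ahead.

Put out calcium-free saline at 9.0 g/L, and keep the hospital's recipe for tubes aged 30–120 minutes. This reversal has only modest support, so rehearse with several donors, comparing both diluents side by side at five minutes and again at half an hour.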